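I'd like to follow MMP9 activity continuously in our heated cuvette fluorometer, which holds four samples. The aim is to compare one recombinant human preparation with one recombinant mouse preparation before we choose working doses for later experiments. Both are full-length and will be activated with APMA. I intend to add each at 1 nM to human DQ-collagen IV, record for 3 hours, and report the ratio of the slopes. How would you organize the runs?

Move the comparison to a substrate that both enzymes cleave, such as the QXL 520/5-FAM peptide. Human MMP9 at 1 nM digests human DQ-collagen IV, but you should expect no usable trace from mouse MMP9 at that dose. Your ratio could then make an active mouse preparation look dead. This expectation comes from practical experience, and the reason for it is unknown.

1. Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

2. Bring the cuvettes to 37°C with 20 µM peptide in each. Set excitation to 494 nm and emission to 521 nm, and keep the slits and gain fixed throughout.

3. Reserve one position in every run for substrate without enzyme. Start the other cuvettes at 0.06 nM for human MMP9 or 0.15 nM for mouse MMP9. These are only starting doses, so don't read an activity ratio from them.

4. Record the linear part of each trace. Repeat at half and twice the dose, and use the range in which the blank-corrected rate is proportional to dose.

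5. For each preparation, calculate (sample slope − blank slope) / enzyme concentration, and compare those values.

If your later experiments require collagen IV, run both enzymes at 1 nM on DQ-gelatin and DQ-collagen IV, each at 25 µg/ml with blanks. Add a mouse dose that matches or exceeds the initial human gelatin rate, since cleaving gelatin doesn't by itself show equal activity. Read gelatin over 30 minutes at 485/520 nm, and collagen after 3 hours at 37°C at 495/515 nm.

If the human enzyme cleaves only gelatin, check the collagen and the fluorometer. If the mouse enzyme cleaves neither substrate, reactivate or replace it. If a mouse dose cleaves collagen, use that dose, and if it cleaves only gelatin, do your later mouse work on gelatin or peptide.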